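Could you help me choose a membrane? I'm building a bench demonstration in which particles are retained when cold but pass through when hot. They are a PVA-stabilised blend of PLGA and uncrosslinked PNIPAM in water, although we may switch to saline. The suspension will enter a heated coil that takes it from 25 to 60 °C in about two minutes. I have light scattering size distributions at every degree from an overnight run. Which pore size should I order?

Remeasure the hot size before ordering. Faster heating makes these particles smaller, and waiting in water won't close the gap, so your overnight run may miss nearly all the shrinkage your coil produces.

At your working concentration, jump a sample straight from 25 to 60 °C, matching the coil's roughly 18 °C/min, and record the achieved rate. Read after about 30 seconds. Choose pores between the cold and hot distributions, then test passage. Keep the overnight data for locating the transition.

In saline, clumps can grow for hours, so measure again promptly, noting the medium and elapsed time.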